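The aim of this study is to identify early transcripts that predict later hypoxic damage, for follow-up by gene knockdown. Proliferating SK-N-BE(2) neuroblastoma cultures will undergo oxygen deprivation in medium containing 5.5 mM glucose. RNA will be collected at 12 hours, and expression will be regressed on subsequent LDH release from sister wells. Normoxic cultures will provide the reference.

Release is thought to arise when ATP spending, much of it on serum-stimulated translation, outruns glycolysis. Starving cultures to quieten background expression could therefore erase our outcome. Cells will receive 10% serum throughout, including in the deoxygenated medium, with cell-free blanks subtracted.

Support comes from a single line, and reports conflict across cell types, with serum reduction increasing hypoxic death in certain non-neuronal tumour lines. Sequencing will therefore await a 24, 48 and 72 hour pilot, with and without serum, against normoxic controls. Knockdowns that slow translation are expected to protect, so validation will include protein synthesis measurements.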